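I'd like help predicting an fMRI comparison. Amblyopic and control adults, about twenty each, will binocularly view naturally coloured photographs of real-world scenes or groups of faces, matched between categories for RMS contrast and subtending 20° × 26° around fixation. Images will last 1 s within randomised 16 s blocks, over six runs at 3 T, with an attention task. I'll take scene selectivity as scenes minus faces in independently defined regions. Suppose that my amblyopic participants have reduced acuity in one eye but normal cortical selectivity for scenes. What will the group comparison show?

Consider what a scene-selective neuron receives during your scan. Both eyes are open, so even if input from the amblyopic eye is blurred or suppressed, the fellow eye delivers a clear image. Each second brings a large photograph with ample information about layout. The neuron responds, adapts somewhat over the 16 s block, and falls to a lower level during faces. Your task helps sustain attention, and randomised blocks spread any fatigue across categories. Nothing in that sequence should push it out of its usual state specifically in amblyopic participants.

One possible concern is that matching RMS contrast does not match spatial frequency content. Scenes may contain more fine detail than faces, and scene regions do respond to edges and detail, so some of your contrast could reflect those features. To create a group difference, however, that detail would have to reach the cortex much less effectively in the amblyopic group. With binocular viewing, the fellow eye largely preserves it. Most of the contrast energy in these 20° × 26° photographs also lies well below the acuity limit. Any low-level contribution should therefore be nearly the same in both groups. It would matter much more if you tested the amblyopic eye alone.

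The neuron might also receive less binocular summation or a slightly less steady image. Summation matters most near contrast threshold, though, and small fixation shifts are minor relative to pictures this large. Both would affect faces as well as scenes, and flat photographs offer controls no stereoscopic depth structure to exploit.

Given your assumption of normal cortical selectivity, I expect clear positive scene-minus-face responses of similar size in both groups, with no reliable group difference in the independently defined scene regions. Reduced acuity in one eye should not, by itself, produce an apparent selectivity deficit in this design.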